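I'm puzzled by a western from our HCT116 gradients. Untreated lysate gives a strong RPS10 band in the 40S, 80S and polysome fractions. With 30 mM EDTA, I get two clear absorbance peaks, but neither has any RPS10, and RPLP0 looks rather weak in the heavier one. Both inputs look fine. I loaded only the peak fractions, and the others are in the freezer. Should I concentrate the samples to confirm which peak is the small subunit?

Thaw the top fractions before concentrating anything. Your RPS10 is probably there, since this EDTA treatment can remove it from the subunit to below detection. Partial release of RPLP0 would likewise explain its weaker band.

Identify the peaks on an RNA gel, where 18S marks the small subunit and 28S the large. Then repeat the western from loading zone to bottom, including input. Full-length RPS10 lying above intact 18S supports release. Do confirm this, as the effect has had little testing across cell lines, and trust only markers that track their rRNA.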